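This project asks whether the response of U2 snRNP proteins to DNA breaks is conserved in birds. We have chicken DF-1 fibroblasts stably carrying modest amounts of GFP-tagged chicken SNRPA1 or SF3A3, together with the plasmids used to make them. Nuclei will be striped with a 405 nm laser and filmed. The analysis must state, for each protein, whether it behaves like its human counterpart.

The usual approach is to compare untreated stripes with published human images, but this can mistake an expression difference for a species difference. A scarce factor that is mostly occupied in splicing has few molecules to send to damage. Human SNRPA1-GFP itself barely accumulates at low stable expression in U2OS cells, yet does so when overexpressed or when transcription or splicing is inhibited. Our main comparison will therefore vary the supply of unoccupied protein.

1. We will check the expression behind the human images, then compare our stable cells with transient transfectants two to four times as bright. Every nucleus will have its brightness recorded before irradiation.

2. Stable cells will receive vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. Pretreatment will last an hour, because a day can deplete repair proteins such as RAD51.

3. Filming will begin immediately after damage. From background-subtracted intensities, we will calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, provided they exceed the noise in undamaged regions. GFP alone must show no recruitment.

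4. If extra protein and both drugs uncover a stripe, we will provisionally attribute a flat baseline to limited availability. We will check by photobleaching undamaged nuclei, where release should accelerate recovery. Faster recovery with weaker recruitment at comparable damage would instead favor binding sites that require transcription.

5. Each subunit will receive its own verdict. Human SF3A3 leaves tracks, and these inhibitors deepen its exclusion.

The availability explanation rests on one recruited protein in one human cell type, so it is only a working hypothesis in chicken. We will judge conservation under matched conditions, and will not treat an induced stripe as proof that the native protein normally accumulates.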